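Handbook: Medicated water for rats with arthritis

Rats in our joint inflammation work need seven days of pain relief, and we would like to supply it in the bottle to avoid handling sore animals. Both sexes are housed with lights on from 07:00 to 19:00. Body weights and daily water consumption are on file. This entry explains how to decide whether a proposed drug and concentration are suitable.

1. Calculate a starting concentration. Multiply dose (mg/kg/day) by weight (kg) and divide by intake (mL/day) to obtain mg/mL. This sets the daily amount but says nothing about when it arrives.

2. Compare the rat half-life with the daytime lull in drinking. This is the deciding step, because rats take most of their water in darkness. With no further intake, the fraction left is 0.5^(hours ÷ half-life). A three-hour half-life leaves a quarter by 13:00 and about 6% by 19:00, even with perfect daily consumption. Use values for the right species and sex. Meloxicam's half-life of about 2.3 hours in mice lets daytime levels fall below the estimated therapeutic range, but rats clear it more slowly.

3. Change the drug or route if a gap is predicted. Sweetener, fresh bottles and an earlier start cannot slow elimination, while stronger solutions raise the night peak. In mice, five days of meloxicam at 20 mg/kg/day can cause gut injury and serious illness, particularly in females, while still leaving gaps.

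4. Agree on separate cover for induction with the veterinarian. Sore animals may drink little. Check injection intervals against the half-life too, since wide spacing leaves gaps and frequent dosing risks toxicity.

5. Measure plasma in both sexes near 07:00 and 19:00, early and late in the week. Morning samples alone would miss the lowest levels.

6. Examine several sections of stomach and small intestine when validating an anti-inflammatory drug. Lesions can be patchy and present in animals that look healthy.

7. Run the pain assessments in treated rats without arthritis. Drug effects on grip, activity or temperature can resemble pain, and normal faces and nests do not prove safety.

8. Confirm relief in arthritic rats late in the day. Plasma is only a guide, because target ranges may come from other species and tissue effects may last longer.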